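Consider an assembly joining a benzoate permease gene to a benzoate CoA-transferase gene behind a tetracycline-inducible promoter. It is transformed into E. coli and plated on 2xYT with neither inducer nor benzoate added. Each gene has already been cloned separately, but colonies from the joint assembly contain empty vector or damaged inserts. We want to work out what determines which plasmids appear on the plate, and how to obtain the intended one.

Include a benzoyl-CoA consumer, such as biphenyl synthase, in the same assembly. To see why, note that colonies arise only from cells retaining free CoA. Trapped thioester, T, follows dT/dt = f − c, where f is formation and c is consumption. Promoter leak and trace acids from yeast extract can make f positive. With c = 0, a free pool P drains in roughly P/f, selecting for broken inserts. Preventing this requires only that c match the tiny f, so a slow enzyme can make the larger plasmid recoverable. This mechanism is inferred, so check whether defined medium improves recovery.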